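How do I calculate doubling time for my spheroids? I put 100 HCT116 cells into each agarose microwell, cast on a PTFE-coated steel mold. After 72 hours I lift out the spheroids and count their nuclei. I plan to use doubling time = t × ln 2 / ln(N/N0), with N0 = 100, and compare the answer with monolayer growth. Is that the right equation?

Yes, but 100 is only the maximum for N0. Even coated molds can leave torn walls that trap cells for days, so growth looks slower than it is. Up to roughly half may never arrive, a figure too uncertain to correct with. Count about ten dispenses of stirred suspension. At your starting time, scan several wells per cast from rim to base, and set N0 to cells delivered minus cells outside the aggregate. Verify with early nuclear counts. Losing half would hide one entire doubling, so keep 100 only if delivery matches and the walls are empty.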